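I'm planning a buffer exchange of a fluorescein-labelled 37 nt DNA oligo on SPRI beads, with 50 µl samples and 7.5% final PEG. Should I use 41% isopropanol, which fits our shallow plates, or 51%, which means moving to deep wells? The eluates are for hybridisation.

Either way you'll keep one phase and discard the other, and any target that prefers the discarded phase goes unnoticed. People measuring sulfatide breakdown meet this when they analyse cells alone, since the fluorescent products largely end up in the medium.

Your equivalent is the bead supernatant, where short strands remain unless the alcohol is high. An unmodified 37-mer gives only about 10% recovery at 41%, though a 58-mer gives 80%. The shallow plates would probably cost you most of your probe.

Take the deep wells, since 51% recovers about 80% of a plain 37-mer. Add 163 µl of beads (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol. The dye could shift the curve, so first compare input and eluate fluorescence, in matched buffer, at 48%, 51% and 54%.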